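A preparation distorts a mixture whenever its components differ in how readily they follow the waste.

Lipid analysts remove fat by shaking extracts with hexane and watery methanol, then discarding the hexane. Phospholipids stay in the methanol, but ceramides partly leave with the fat, and a few percent more water greatly increases that loss.

Parasitologists meet the problem in skinned red deer. One worm species forms nodules that lift off with the hide, while another mostly stays on the carcass. Searching hides alone undercounts the second.

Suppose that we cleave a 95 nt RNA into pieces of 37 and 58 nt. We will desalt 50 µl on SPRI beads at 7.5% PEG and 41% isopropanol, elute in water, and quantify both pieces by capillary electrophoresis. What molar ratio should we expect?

Two unlike products must survive one sorting step before being counted, so their ratio will reflect their retention. The supernatant corresponds to the hexane or the unsearched carcass, and length decides what stays in it. For single-stranded DNA, these conditions recover about a tenth at 37 nt and four-fifths at 58 nt, turning 1:1 into roughly 1:7. Suspect a similar shortfall with RNA, which could be mistaken for degradation, but calibrate before putting a number on it.

1. Start at 51% isopropanol, which 37 nt DNA needs for good recovery. To 50 µl, add 163 µl of bead suspension (20% PEG, 2.5 M NaCl) and 222 µl of isopropanol.
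2. Test each RNA alone at 48%, 51% and 54%, holding PEG at 7.5%, and compare input with eluate by fluorometry.
3. Choose a concentration that retains both, and confirm by electrophoresis that an equimolar mixture keeps its ratio.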